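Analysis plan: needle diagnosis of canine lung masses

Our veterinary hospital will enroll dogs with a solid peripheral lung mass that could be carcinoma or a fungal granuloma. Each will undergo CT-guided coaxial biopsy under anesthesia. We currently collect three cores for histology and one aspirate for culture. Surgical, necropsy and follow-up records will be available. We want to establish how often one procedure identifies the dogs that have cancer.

Specimens. Part of each aspirate will also go to pathology. Cores can miss tumor that suction collects, and culturing the whole aspirate leaves those cells unexamined.

After fixing the cores, the operator will attach a 10 mL syringe to the introducer and aspirate before withdrawal, even after failed coring if the dog is stable. Microbiology portions will stay sterile and unfixed. The remainder will go into 10% formalin for a paraffin cell block, however good the cores look. Both laboratories will agree on minimum volumes beforehand.

Analysis. We will record the specimens separately and count malignancy in either as positive. Final diagnoses will come from surgery, necropsy, further biopsy, microbiology or about two years of follow-up. Fungal growth will not exclude cancer.

Added yield will equal cancers found only by cell block divided by all confirmed cancers. Inadequate specimens from cancers will count as misses.

Limits. In people, the block is weaker than cores alone, yet adding it may halve missed cancers. That evidence is limited and retrospective, so we will not assume the same gain in dogs.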